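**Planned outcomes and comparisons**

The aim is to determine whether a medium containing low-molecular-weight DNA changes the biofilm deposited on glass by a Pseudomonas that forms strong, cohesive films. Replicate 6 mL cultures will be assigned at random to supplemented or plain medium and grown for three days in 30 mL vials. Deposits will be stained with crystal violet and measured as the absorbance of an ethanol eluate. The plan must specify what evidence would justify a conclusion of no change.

A quick conclusion from ethanol alone would report no change where the groups actually differ. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA increases the dye left after ethanol, while the ethanol reading stays close to that of controls. Absorbance registers only dissolved dye, so a larger sample would just make the misleading comparison more precise. Every vial will therefore supply two measurements.

1. Vials will be washed three times with water, stained for 2 minutes with 0.05% w/v crystal violet, and washed three more times.
2. Each will be eluted with 5 mL ethanol for 1 hour with gentle shaking, and the eluate will be read at 570 nm.
3. The vials will be drained and retained. Visible color will be recorded as a warning sign, but colorless vials will also go forward, since they may still hold dye.
4. Every supplemented and control vial will be eluted with 5 mL of 10% v/v acetic acid for 1 hour, and that eluate will be read at 570 nm. This hour matters most, because it can uncover a roughly twofold difference in residual dye.
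5. The difference between groups and its confidence interval will be estimated separately for each fraction, with the vial as the unit of analysis. Raw readings will not be summed across solvents, because the solvent affects absorbance.

An excess in the acid fraction will be described as more retained dye. It could come from a denser ring of cells or from added DNA that holds the stain, so any statement about cell numbers will rest on independent counts from parallel vials.

We expect similar ethanol readings and higher acid readings with DNA, and will report that pattern as a treatment effect. A conclusion of no change will require the groups to match in both fractions.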